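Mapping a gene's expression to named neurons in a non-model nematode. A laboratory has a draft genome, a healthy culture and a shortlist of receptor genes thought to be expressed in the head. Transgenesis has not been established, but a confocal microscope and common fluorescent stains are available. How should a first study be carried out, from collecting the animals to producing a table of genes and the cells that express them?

I would use multiplexed HCR RNA in situ hybridization with DAPI, naming cells against a reference map built for the species. It needs no transgenics, and amplification helps with scarce receptor transcripts.

Start with five to ten genes and check their models against RNA-seq or RT-PCR. Order about 20 to 30 probe pairs per gene where length allows, avoiding regions shared with paralogs. Include an abundant positive control and landmarks such as the orthologs of eat-4, unc-17 and tax-4.

Choose one stage and sex, synchronized by bleaching or a timed egg lay. Stain some live animals in 10 µg/ml DiI for two hours and map their cell bodies and processes relative to the pharynx and nerve ring. Treat this as a separate reference, because permeabilization strips ordinary DiI. Dye uptake can differ between homologs even when the overall pattern resembles that of C. elegans, so anchor names on axon routes where possible, such as ADL's lateral entry and branching at the nerve ring.

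Wash a few thousand animals free of bacteria and follow the published C. elegans HCR protocol: fix in 4% paraformaldehyde, freeze and thaw, treat with proteinase K, hybridize overnight at 37°C, and amplify overnight at room temperature. The cuticle is the usual obstacle, so first titrate digestion with the positive control, starting near 100 µg/ml for 10 to 15 minutes at 37°C. Then run one receptor with two landmarks, putting the receptor in far red to avoid autofluorescence. Include a no-probe control.

Collect stacks at 0.3 to 0.5 µm steps with a 60x or 63x oil objective, scoring both sides of at least ten heads per gene. Confirm key patterns with a second, nonoverlapping probe set. Conventional smFISH is better for counting transcripts, while RT-PCR on cut heads helps check genes that give no signal.

In the table, record gene, stage, cell position, coexpressed markers, proposed neuron, fraction of animals positive and confidence. Use C. elegans names only where position, anatomy and markers agree, giving other cells provisional labels. List negatives as "not detected."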